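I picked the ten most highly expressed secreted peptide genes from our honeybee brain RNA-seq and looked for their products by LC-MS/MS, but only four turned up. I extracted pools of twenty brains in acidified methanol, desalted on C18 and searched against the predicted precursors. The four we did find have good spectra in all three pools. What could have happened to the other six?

Most likely the six make products that your search or extraction misses. Four reproducible hits suggest the basic workflow is sound.

Start with the search, since that needs no more bees. Use no enzyme specificity, and allow C-terminal amidation, N-terminal pyroglutamate, methionine oxidation and tyrosine sulfation at about 1% FDR. Check the gene models too. Then predict the mature peptides from the signal peptide and basic cleavage sites, and extract their ion chromatograms at 5 to 10 ppm. A peak that was never fragmented calls for an inclusion list.

Next, look at the size and cysteine content of those products. Acidified methanol favours small peptides, and disulfide-bonded ones rarely give identifiable spectra without reduction. Treat an aliquot at pH 8 with 5 mM DTT followed by 15 mM iodoacetamide, and search with carbamidomethylation. For products above roughly 5 kDa, digest both the extract and the pellet with trypsin. Very short, polar peptides can run through C18, so load in under 3% organic solvent and keep the flow-through for graphitic carbon cleanup.

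The expression ranking could also mislead. Check where each gene's reads fall, because a repeat or misassembly in a UTR can inflate TPM, and even a correctly annotated gene can have most of its reads in a long 3′ UTR. If coding coverage is comparatively thin, rerank by mean depth over the coding sequence and see whether the six stay near the top. Royal jelly protein transcripts would suggest that hypopharyngeal gland came along with the RNA-seq brains. Even correctly measured mRNA can leave little peptide if the product is promptly secreted or shipped to the corpora cardiaca, so try those separately for any neurohormones, and match the bees' age and task between experiments.

If any remain missing, buy synthetic mature peptides and spike them into split samples before extraction and just before injection. Seeing only the late spike means loss during preparation, while seeing neither points to chromatography or ionisation. If both appear, the native peptide is scarce or processed differently. Use targeted PRM for the former and a tryptic digest for the latter.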